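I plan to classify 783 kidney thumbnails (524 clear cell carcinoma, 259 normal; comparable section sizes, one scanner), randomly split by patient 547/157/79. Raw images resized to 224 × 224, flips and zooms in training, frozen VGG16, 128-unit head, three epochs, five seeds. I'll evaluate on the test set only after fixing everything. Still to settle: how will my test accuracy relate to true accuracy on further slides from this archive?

VGG16 was developed on everyday photographs, and its frozen features rely on colour, texture and shape remaining informative at 224 × 224 pixels. My thumbnails will lose nuclear detail, but they keep the broad differences between pale, heterogeneous tumour and more regular renal parenchyma. Any mismatch could lower accuracy, but it would do so equally on test slides and further slides.

Holdout evaluation relies on something else: independent examples drawn from the population I want to predict. Pathology collections often break that assumption by sharing patients across sets. Splitting randomly by patient, within one archive, and leaving the test set untouched gives me the properties I need.

I do wonder whether the network could classify by the amount of white background, since photographs usually vary in framing while tissue area can track specimen type. That would require a substantial difference between classes, and comparable section sizes on one scanner make it unlikely to dominate. More importantly, any such cue would also be present in further slides from this archive. It could undermine a claim about morphology or transfer to another hospital, but would not inflate this estimate.

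What remains is the size of the test set. With about 79 slides, each error costs 1.3 percentage points, and only around 26 slides will be normal. An observed accuracy of 90% would have a 95% interval of roughly 81–95%, and even a perfect score would be compatible with about 95%. Five seeds share those slides, so their agreement cannot remove this uncertainty.

I expect my test accuracy to be an approximately unbiased estimate of accuracy on further slides from this archive, typically landing a few points above or below it. I would proceed as planned, reporting the mean across seeds, a binomial interval, and sensitivity and specificity alongside the 67% majority-class baseline.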